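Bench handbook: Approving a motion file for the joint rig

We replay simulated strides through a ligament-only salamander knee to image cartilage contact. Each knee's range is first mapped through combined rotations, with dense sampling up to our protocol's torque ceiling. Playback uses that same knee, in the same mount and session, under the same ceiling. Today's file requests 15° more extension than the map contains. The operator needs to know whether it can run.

A hasty approval would send this knee past its permitted load and could tear it. Reject the file as written.

Cadaver limits become doubtful when a few specimens stand in for living animals, whose anatomy and loading may differ. Here the specimen, mount and torque ceiling are unchanged, so the map applies directly.

1. Confirm that the file and map share axes and a zero pose, because an offset would misplace every command.
2. Flag all frames outside the mapped range, considering the three rotations together, because available extension depends on the other two.
3. Rescale or regenerate the trajectory to fit inside the measured boundary. Add no allowance for differences among animals, since only this knee will move.
4. Run one slow cycle with the torque cutoff active, so that a setup error stops the rig before causing damage.
5. Record the alteration with the images, because the contact patterns will describe the revised motion.

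Mark the original file as exceeding this preparation's range at the protocol torque.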